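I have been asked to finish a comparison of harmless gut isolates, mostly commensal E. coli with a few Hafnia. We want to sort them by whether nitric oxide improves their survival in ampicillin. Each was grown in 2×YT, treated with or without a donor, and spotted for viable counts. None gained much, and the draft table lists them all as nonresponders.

That table may say more about 2×YT than about the isolates. Enteric bacteria in rich broth seem to preserve their proton motive force under NO, leaving them open to β-lactam killing. The evidence is limited and concerns imipenem in E. coli and Salmonella, so I must check it for my panel.

I will grow each isolate to exponential phase in 2×YT and in minimal salts with 0.4% glucose, then apply the original doses at matching density and aeration. The arms are untreated, donor, ampicillin, both, CCCP, and CCCP with ampicillin. The uncoupler, starting at 50 µM, is my positive control. It and the donor must be nonlethal, while ampicillin must kill well in either medium.

With S as final over starting CFU, each score is log10(S combined / S ampicillin). I will also track growth and measure depolarization after 15 minutes of NO, using 1 µM DiSC3(5) with a matching energy source and untreated and depolarized references. Any isolate that brightens more and survives better in glucose gets relabeled as showing medium-dependent tolerance. The table needs a column for each medium.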